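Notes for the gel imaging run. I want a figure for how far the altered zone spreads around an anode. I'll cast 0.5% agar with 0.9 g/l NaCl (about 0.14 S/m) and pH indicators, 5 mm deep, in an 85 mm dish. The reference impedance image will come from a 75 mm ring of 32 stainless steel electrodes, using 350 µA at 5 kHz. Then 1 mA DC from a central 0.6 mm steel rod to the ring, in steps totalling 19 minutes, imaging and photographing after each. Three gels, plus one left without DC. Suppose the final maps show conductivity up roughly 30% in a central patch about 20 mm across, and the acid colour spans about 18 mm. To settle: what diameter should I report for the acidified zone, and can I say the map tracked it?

Your map compares each gel with its earlier self, so fixed geometry largely cancels, while anything else the DC changes stays in the image. Temperature is one candidate, and the gel without DC would not reveal it. Conductivity rises about 2% per degree, so 30% would need roughly 15°C of warming. Your gel's resistance is roughly 1 kΩ, giving about 1 mW, or a little over 1 J in 19 minutes. Even trapped entirely in the central 1.6 ml, that warms it by only about 0.2°C. Extra heat at the electrode surface cannot close that gap.

The ring also differs from its reference state, because it has served as the cathode. Alkali and bubbles will alter its contacts, and that error won't subtract out. But each electrode carries only about 30 µA, and the resulting changes should appear mainly near the rim. They are unlikely to create a central patch matching an independent colour boundary.

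The third difference is that acid isn't the only thing added. You pass about 12 µmol of electron equivalents, chloride accumulates around the anode, and steel will release metal ions, which also generate some acid by hydrolysis. These salts could supply a substantial share of the 30%, so you can't convert that figure into pH. They matter less for the extent, since they come from the same anode, protons travel faster than the metal ions, and the indicator shows directly how far the acidity reached.

I would report an acidified zone about 18 mm across after 19 minutes at 1 mA, defined by the indicator's transition pH. Give the roughly 20 mm conductivity patch alongside it, stating your contour threshold. The 2 mm difference is smaller than this ring can be expected to resolve centrally. You can say that the map tracked the zone's position and approximate size, and use the intermediate image pairs to show whether it also followed the growth.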